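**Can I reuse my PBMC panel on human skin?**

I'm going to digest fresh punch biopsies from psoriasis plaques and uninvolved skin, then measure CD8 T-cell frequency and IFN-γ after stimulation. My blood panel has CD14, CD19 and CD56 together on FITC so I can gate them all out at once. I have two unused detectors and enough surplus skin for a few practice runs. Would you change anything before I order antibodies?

The CD14 on FITC is what catches my eye. That is usually fine in blood, where CD8 T cells rarely carry it, but genuine CD14-positive CD8 T cells occur in human skin, and your gate would discard them with the monocytes.

In fresh human liver digests, these cells typically make up just under a tenth of CD8 T cells, approach half in some donors, and are strong cytokine producers. That stronger production isn't established in skin. Labs also get different frequencies even in liver, so use your practice runs to find your own.

1. Move CD14 to one of the free detectors. While it shares FITC, you can't tell which antibody made a cell positive or reliably repair the count later.
2. Don't fill its old place with HLA-DR, CD36, TLR2 or TLR4. The cells you are trying to keep are enriched for those too.
3. Digest the practice skin exactly as you will the biopsies, and block Fc receptors before staining.
4. Gate live, lymphocyte-sized events and apply strict singlet gates. T cell–monocyte doublets also show CD3 with CD14, and you still need to remove them.
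5. Take CD45+CD3+CD8+ cells that lack CD4, CD19 and CD56, then plot CD14.
6. Draw the positive boundary using a fluorescence-minus-one tube, which contains everything except the CD14 antibody.
7. Analyse each file twice, once keeping and once excluding CD14-positive events. Compare both CD8 frequency and the IFN-γ-positive percentage. Do this for your first plaque and uninvolved samples too, since the loss need not be equal in the two.

The first step matters most, because it lets you see what the old gate would have cost. Order CD14 in a separate colour and count the CD14-positive singlets as part of your CD8 population.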